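A ligand can flip around its charged anchor while a receptor model is being refined for drug screening. A filter demanding the crystal pose rejects that model, although it may be the best at finding active compounds, possibly because its pocket fits other chemical families. In general, failing an all-or-nothing test may show only that a candidate is unconventional.

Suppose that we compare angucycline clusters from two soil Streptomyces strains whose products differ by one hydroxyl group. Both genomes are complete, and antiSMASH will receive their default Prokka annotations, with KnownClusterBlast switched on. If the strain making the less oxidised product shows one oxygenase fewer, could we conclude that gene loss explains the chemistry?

The genes on display have also passed an all-or-nothing test. Where the modeller requires a familiar pose, Prokka requires freedom from overlap with predicted RNAs, and the oxygenase could be our flipped model. Its rejection would produce a persuasive but false explanation, so the diagram cannot establish loss.

One doubtful tRNA, even antisense, is enough for default Prokka to discard an enzyme gene, and antiSMASH carries the gap forward. Before making such a claim in this lab:

1. Run both unannotated assemblies through antiSMASH with `--genefinding-tool prodigal`.
2. Search for the oxygenase with tblastn, and inspect Prokka's version for a gene-sized gap holding only a tRNA.
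3. If there is one, rerun Prokka with `--cdsrnaolap` to see whether the gene returns.
4. Score a full-length frame with close homologues in the same position as "present with an annotation conflict", leaving its activity open.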